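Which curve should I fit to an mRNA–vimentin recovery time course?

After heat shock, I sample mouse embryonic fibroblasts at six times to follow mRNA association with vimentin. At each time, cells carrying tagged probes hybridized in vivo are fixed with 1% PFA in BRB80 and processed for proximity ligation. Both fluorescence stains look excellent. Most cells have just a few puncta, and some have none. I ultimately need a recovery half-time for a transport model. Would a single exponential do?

**Best answer**

Rerun your baseline with methanol for 10 minutes followed by acetone for 2 minutes, both normally at −20 °C, before choosing a curve. Your sparse counts may partly reflect missed contacts, and weak signal makes a half-time hard to pin down.

With probes bound in living cells, fixation should serve the protein partner. PFA can suppress vimentin ligation signal, BRB80 notwithstanding, while solvent fixation keeps comparable probe signal. Excellent stains cannot reveal this loss.

How far this generalizes is uncertain, so measure ligation under both fixations in around 30 cells each, and replicate it. For each, verify that untagged probes overlap the ligation signal by roughly 0.2% or less, and that acrylamide (6 mM, 4 hours) nearly wipes out the puncta. Take the condition with the best specific yield that preserves RNA and filaments.

If methanol wins, collect the whole time course again, because there is no general correction factor for the old counts. Then fit puncta per unit probe volume against time, and inspect the residuals to see whether one exponential is enough.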